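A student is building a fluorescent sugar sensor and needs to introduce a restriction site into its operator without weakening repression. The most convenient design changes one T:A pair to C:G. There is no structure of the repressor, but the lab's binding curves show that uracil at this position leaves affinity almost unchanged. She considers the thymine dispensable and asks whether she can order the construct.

How can such curves arise? Either the methyl matters little, or the complex rearranges and compensates for its loss. Evidence for compensation is thin, but her edit could weaken repression.

What should she check first? She should measure replicate affinities with T:A, U:A, C:G and 5-methyl-C:G, then compare DNase I footprints of the thymine, uracil and methylcytosine duplexes, free and bound.

What would change her design? Weak cytosine binding means she should edit elsewhere. Methylcytosine rescue with a normal footprint implicates the methyl, and uracil cleavage altered only with protein reveals a different complex.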